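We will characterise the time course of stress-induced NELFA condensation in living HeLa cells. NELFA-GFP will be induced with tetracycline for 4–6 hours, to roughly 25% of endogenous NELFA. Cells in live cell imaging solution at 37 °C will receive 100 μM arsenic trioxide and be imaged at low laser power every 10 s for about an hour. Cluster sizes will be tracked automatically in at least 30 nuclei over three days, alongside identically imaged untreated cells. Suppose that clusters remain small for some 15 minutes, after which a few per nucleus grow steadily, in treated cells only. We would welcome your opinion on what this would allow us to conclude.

My first thought is whether these cells could simply be dying, since arsenic is toxic and dying nuclei reorganise their contents. Arsenic trioxide at 100 μM gives about 200 μM arsenite, which is within the range routinely used for 30 to 60 minutes to provoke a reversible stress response in HeLa cells. Death at such doses generally takes several hours or longer. To explain the result, it would have to be under way in most cells by 15 minutes, and I would expect rounding, blebbing or nuclear shrinkage to be evident in the same movies. That makes it a poor explanation.

I also wonder whether the tagged protein could drive clustering, because condensation depends on concentration. However, adding 25% to the endogenous pool is a modest change, and untreated cells carry the same construct without forming growing clusters. It could shift the onset a little, but is unlikely to create the response. Those cells also receive the same 360 or so exposures in the same medium, so illumination alone cannot account for it, and at low power I would expect it to add little to the arsenic stress.

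I would conclude that arsenic stress induces NELFA-GFP condensation in living HeLa nuclei, with a lag of about 15 minutes followed by steady growth of a few clusters per nucleus. That pattern is consistent with nucleation and growth, in which only a few small clusters pass a critical size, although the lag also includes arsenic uptake, signalling and any growth below optical resolution. The time course stands as planned. Whether the clusters are liquid, or contribute to transcriptional repression, would be separate questions.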